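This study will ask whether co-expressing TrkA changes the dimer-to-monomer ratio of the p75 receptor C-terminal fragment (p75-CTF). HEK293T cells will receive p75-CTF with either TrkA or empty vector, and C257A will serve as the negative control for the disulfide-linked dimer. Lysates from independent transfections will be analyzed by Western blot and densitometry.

Ratios will be compared only between identically prepared lysates, with the buffer chosen beforehand. Reductant-free p75-CTF can smear and show little monomer, so any smearing will prompt a start with 1% β-mercaptoethanol, which appears to clear it while keeping dimer.

Equal, identically heated aliquots of one dimer-containing lysate will be run at 0% and 1% final, spaced apart on one gel. If smearing decreases without weakening the roughly 50 kDa dimer, both groups will receive 1%. We will report that final concentration and express TrkA's effect as a relative change.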